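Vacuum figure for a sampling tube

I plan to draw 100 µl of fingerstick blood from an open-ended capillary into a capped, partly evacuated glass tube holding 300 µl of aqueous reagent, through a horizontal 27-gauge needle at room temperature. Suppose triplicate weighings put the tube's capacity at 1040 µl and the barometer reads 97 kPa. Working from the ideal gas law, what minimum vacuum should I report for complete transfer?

Blood flows in until the trapped gas has been compressed to ambient pressure, so the minimum vacuum is the one that reaches this balance just as the last blood enters. The headspace starts at 1040 − 300 = 740 µl and ends at 640 µl. At constant temperature, the starting pressure can therefore be at most 97 × 640/740 = 83.9 kPa, which is 13.1 kPa below ambient.

Do water vapour or surface tension shift that much? Vapour contributes roughly 3 kPa and condenses as the space shrinks, which lowers the required vacuum by about 3 × 100/740, or 0.4 kPa. A blood meniscus in a needle of about 0.2 mm bore can resist with roughly 1 kPa as the last of the sample clears. These corrections are small and opposed, leaving the estimate good to about 1 kPa. The needle's viscous resistance only sets the speed, and horizontal transfer adds no hydrostatic head.

Report a theoretical minimum vacuum of about 13 kPa below ambient, equivalent to 84 kPa absolute.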